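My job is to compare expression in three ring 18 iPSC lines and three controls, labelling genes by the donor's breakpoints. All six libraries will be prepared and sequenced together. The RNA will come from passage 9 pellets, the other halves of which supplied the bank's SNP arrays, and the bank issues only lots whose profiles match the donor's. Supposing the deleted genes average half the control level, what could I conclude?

A batch effect is the first objection people will make, but every library shares one preparation and run.

More to the point, I am describing cultured descendants with their ancestor's map. Rings can shed segments, gain them or disappear, probably through sister chromatid exchange, leaving donor labels wrong even when banding looks fine. For that to mislead me, though, the cells must have changed since their copy number was last measured. Here the array and the RNA come from halves of one pellet, with no division in between, and the array agrees with the donor.

I'll use the donor breakpoints as planned. That result would support the conclusion that these genes, on average, are expressed in proportion to copy number.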